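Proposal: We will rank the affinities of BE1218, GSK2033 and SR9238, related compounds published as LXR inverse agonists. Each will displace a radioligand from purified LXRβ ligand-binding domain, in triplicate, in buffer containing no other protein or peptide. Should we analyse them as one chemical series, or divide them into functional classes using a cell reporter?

Review: Grouping by scaffold and reputation calls for some thought, because close analogues can drive transcription in opposite directions, probably by favouring different coregulators. In astrocytoma cells, BE1218 appears to activate an ABCA1 reporter partially, whereas its two relatives suppress it. A study of expression would therefore need groups based on measured rises and falls.

That divergence, however, needs transcriptional machinery for the bound receptor to act on. Your wells contain no coregulators and no promoter. A ligand competing for the pocket lowers the bound counts whether it would activate or suppress a gene, so cellular classes could not change your ranking.

Take the first option. Fit each displacement curve, convert the midpoints to inhibition constants as usual, and report the three affinities as one series.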